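A label proven specific in one setting may mark other things in the next.

The dye QUMA-1 picks out four-stranded RNA in human cells. In fixed malaria parasites, however, much of its glow comes from DNA, so total brightness exaggerates the amount of that RNA.

Likewise, several genes used to recognise bile-acid-converting bacteria appear in stool from short bowel patients who have almost none of the products. Other bacteria probably carry similar genes, inflating the positive calls.

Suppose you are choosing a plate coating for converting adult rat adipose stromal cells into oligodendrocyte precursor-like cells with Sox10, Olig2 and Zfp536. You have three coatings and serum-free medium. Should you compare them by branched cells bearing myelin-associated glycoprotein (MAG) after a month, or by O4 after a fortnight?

O4 is a borrowed label too, and here the extra signal comes from incompletely converted cells. Sox10 alone induces both O4 and proliferation, so a coating that merely favours those cells could win. Choose MAG, which happens to appear unusually early in this conversion.

1. Include vector-only and Sox10-only wells on each coating.
2. Fix at four and six weeks. Converted cells only begin appearing at three to four.
3. Stain for MAG, which starting cells lack, and set the threshold on vector-only wells. Avoid O1, CNPase, MBP and MOG, which they already express.
4. Rank coatings by MAG-positive cells with small bodies and branches, per 100 intact nuclei.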